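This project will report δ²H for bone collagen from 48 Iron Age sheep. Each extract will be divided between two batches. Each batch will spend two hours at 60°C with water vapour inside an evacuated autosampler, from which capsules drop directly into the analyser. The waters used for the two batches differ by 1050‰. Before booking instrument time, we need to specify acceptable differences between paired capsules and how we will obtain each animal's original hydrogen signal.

We will expect about 6% exchangeable hydrogen, giving paired differences near 60–65‰, with roughly 5–10% considered ordinary. We will not base acceptance on the published 17–25%, even halved, because it comes mostly from offline preparation, where re-adsorbed moisture may inflate it.

For each sheep, we will calculate f = paired difference/(1050α), stating the fractionation factor α. We will report (δtotal − fδex)/(1 − f), where δex = α(δwater + 1000) − 1000. Standards will determine whether runs pass. Because findings vary between laboratories, we will check the 6% expectation against our first batches.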